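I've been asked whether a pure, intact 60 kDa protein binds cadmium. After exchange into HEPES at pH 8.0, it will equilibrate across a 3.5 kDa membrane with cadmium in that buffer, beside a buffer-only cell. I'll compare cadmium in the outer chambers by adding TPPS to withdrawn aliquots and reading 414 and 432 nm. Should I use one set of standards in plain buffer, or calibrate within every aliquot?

Cadmium sticking to the apparatus is the obvious concern, but the buffer-only cell accounts for that.

Clean standards mislead when samples carry something that dampens the response. In peptide mass spectrometry, polymers surviving cleanup probably cost identifications by suppressing ionization. For TPPS, protein is the danger: it binds the metal-free dye and red-shifts it, hiding the 414 nm peak and making a binder look inactive. If I were mixing the two, I'd need 0.1% SDS.

But that requires contact, and a 60 kDa protein can't cross this membrane. My aliquots will contain buffer and cadmium, just like the standards, so calibrating within each would correct nothing.

I'll make one set of standards in plain HEPES, give all tubes the same time to react, and see whether the protein's cell has less cadmium outside.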